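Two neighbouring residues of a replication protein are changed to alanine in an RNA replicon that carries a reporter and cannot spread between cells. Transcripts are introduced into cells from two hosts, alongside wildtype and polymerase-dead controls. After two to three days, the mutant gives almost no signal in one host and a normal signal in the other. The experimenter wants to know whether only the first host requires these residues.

The usual approach takes mutant signal over wildtype signal as fitness, which assumes that the RNA making the reporter is still mutant.

Copying is error-prone, so a weakly replicating mutant can regenerate wildtype. If wildtype starts at fraction p and amplifies R times as much as the mutant, its share becomes pR/(pR + 1 − p). It therefore dominates once R exceeds roughly 1/p. This can happen within 48 to 72 hours, without spread, in just one host, disguising a shared requirement.

Before proposing mechanisms, sequence what replicated. Treat input transcript and RNA from 24, 48 and 72 hours with DNase, then amplify across both codons by RT-PCR, including a control without reverse transcriptase. At each altered base, divide wildtype peak height by total peak height. Replicon RNA must clearly exceed the polymerase-dead level, or leftover input may mask revertants.

A rising fraction means the substitutions are costly here too. Repeat from a fresh, verified clone, since contamination looks similar. Claim tolerance only with stable sequence throughout the replicon and normal early kinetics.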